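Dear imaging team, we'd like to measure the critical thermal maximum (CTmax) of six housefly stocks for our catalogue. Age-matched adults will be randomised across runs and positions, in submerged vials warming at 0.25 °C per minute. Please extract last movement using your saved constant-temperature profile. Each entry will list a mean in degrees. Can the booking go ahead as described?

Thank you for randomising, which takes care of the usual concern about batch effects.

Our hesitation is over drawing absolute numbers from a calibration made for another protocol. The last detected event comes too early if weak signals are filtered out, and too late if interference slips through. New conditions can tip that contest either way.

As the bath heats, bubbles and debris after coma probably matter more than lost twitches, so your catalogue could promise tolerance that the stocks lack, even with their order correct.

A static profile can overestimate CTmax despite scoring static knockdown early. Since that is documented for only one rig, we need to measure the direction on our ramp. Please add a full run with dead flies so that we can set a new threshold. We'll review endpoints well beyond the collapse in activity and compare automated with manual scores for a subset of every stock. Until then, please treat the values as relative.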